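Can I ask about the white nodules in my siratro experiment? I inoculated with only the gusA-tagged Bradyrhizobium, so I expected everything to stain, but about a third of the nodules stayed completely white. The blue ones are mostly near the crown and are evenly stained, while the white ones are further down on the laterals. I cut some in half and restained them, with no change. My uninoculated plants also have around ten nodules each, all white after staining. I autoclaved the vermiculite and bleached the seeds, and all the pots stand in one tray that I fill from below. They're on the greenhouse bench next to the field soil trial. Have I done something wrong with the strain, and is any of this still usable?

Your strain is probably fine. Nodulated controls mean other rhizobia got in, most likely from the field soil, then spread through the shared tray. Late arrivals would nodulate the laterals, just as you see.

The blue nodules show that your strain nodulates and expresses gusA, but growth, fixation and total nodule comparisons are compromised. To exclude additional marker loss, isolate from fresh, surface-sterilised lateral nodules and compare the GUS-negative isolates with your strain by BOX-PCR.

For the repeat:

1. Move well away from the soil trial, and bleach the bench.
2. Use sterile Leonard jars or pots with individual saucers, watered with sterile nitrogen-free solution.
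3. Cover the vermiculite with sterile gravel to block splashes.
4. Scatter uninoculated controls throughout. If they still nodulate, check seed sterilisation and switch to closed tubes.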